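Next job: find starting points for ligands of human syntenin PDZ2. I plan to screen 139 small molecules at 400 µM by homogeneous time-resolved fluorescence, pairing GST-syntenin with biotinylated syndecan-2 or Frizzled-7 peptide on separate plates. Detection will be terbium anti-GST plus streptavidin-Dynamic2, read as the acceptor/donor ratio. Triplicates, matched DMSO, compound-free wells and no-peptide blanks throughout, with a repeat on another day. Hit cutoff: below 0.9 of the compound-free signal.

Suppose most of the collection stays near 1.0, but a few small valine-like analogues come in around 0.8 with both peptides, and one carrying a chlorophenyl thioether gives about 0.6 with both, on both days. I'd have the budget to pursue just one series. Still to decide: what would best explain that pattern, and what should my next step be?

The acceptor signal arises when peptide binding brings the streptavidin label close to the terbium on GST-syntenin, so a competitor lowers the ratio. Both peptides use the PDZ2 groove, which recognises a terminal carboxylate and a hydrophobic side chain. A valine-like compound could mimic that terminus and displace either one.

Could quenching or disruption of the detection reagents explain this at 400 µM? Both plates share those reagents, so agreement between peptides doesn't exclude it. However, delayed reading removes prompt compound fluorescence, and the ratio largely corrects for attenuated excitation. Simple valine analogues and a chlorophenyl thioether have no visible chromophore and don't resemble biotin. Most compounds do nothing at the same concentration, while the actives share the very feature this pocket binds. Interference is a much poorer explanation.

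The best reading is weak, real competition at PDZ2, with the chlorophenyl thioether probably adding hydrophobic contact. Assuming simple inhibition and little background, 0.6 implies an IC50 of roughly 600 µM, and 0.8 roughly 1.6 mM. These are reasonable values for fragments.

I'll pursue the valine series, led by the thioether. The next step is a dose-response curve with fresh material against both peptides, with the usual biotinylated GST control on the plate. Then I'll map binding to isolated PDZ2 by NMR or crystallography and use that to guide changes to the aryl group.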